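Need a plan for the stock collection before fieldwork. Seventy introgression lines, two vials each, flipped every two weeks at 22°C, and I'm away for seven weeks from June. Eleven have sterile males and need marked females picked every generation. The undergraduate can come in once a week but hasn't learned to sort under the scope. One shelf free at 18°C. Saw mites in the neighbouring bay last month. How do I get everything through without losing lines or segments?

I would put the 59 fertile lines at 18°C for the undergraduate to flip, and ask an experienced fly worker to handle the eleven selected lines. Assuming melanogaster-like timing, a generation takes about three weeks at 18°C, so two rounds of selection should cover your absence. Unselected flipping risks losing those segments.

1. Check every line for mites now and quarantine any suspects. Clean the shelf, use tight plugs, and stand the trays on mite paper, away from the neighbouring bay's stocks.

2. About a month ahead, expand the eleven to four vials each, verify their markers, and check that they breed at 18°C. Leave any poor performers at 22°C on their usual schedule. Freeze some carriers as a genotyping reference.

3. In your last week, set up everything on fresh food. For the eleven, use five to eight marked females and about five fertile males from the usual parent strain per vial. Move them to 18°C once you see larvae, and leave a backup set in another room.

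4. Have the undergraduate flip the fertile lines in weeks three and six, and check weekly for mites, mould, dry food and incubator temperature. Old vials should stay in a separate tray until the new ones contain larvae. Give the eleven differently coloured labels so they are not flipped by mistake.

5. Book your colleague for roughly weeks three and six, with marker photographs, a crossing sheet and a supply of parental males. Specify whether virgins are needed.

If nobody can sort, train the undergraduate now and test them on mixed flies you have already scored. An obvious marker usually takes only a few sessions. Failing that, have them transfer the eleven in large numbers into bottles and keep every culture. Carriers will decline, but should be recoverable after two generations.

When you return, pick marked females first and genotype both ends of each segment before discarding backups, since recombination can shorten a segment while retaining its marker.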